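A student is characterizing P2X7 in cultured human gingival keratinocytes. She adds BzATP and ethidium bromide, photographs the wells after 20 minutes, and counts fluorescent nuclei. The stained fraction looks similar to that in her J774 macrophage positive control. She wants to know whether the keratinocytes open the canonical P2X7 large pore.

**1. How does a nucleus become fluorescent?**

Ethidium crosses the membrane and brightens on binding nucleic acids. The canonical pore passes cations up to roughly 900 Da, but ethidium is small enough to use more restricted routes. Even slow entry can eventually stain as many cells as in the control.

**2. What should she measure next?**

She should test ethidium and the larger TO-PRO-3 in parallel wells of both cell types, using vehicle, BzATP, and BzATP plus a selective P2X7 antagonist. She should image every few seconds for at least 20 minutes at 37°C and controlled pH, excluding shedding cells. With each dye's threshold at its vehicle mean plus three standard deviations, she can compare percent positive and time to first uptake.

**3. Which outcome would support the pore?**

Antagonist-sensitive entry of both dyes would support it. If macrophages admit both and keratinocytes admit only ethidium, she should report ethidium permeability without detectable large-pore formation under these conditions, then stimulate longer to check for slow entry. If macrophages also exclude TO-PRO-3, the assay needs troubleshooting.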